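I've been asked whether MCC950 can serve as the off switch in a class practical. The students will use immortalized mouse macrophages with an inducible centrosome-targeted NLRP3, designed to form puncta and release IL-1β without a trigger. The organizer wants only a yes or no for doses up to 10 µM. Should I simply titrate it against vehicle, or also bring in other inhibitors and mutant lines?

What makes me pause is that a scaffold does the activating. Packing a protein tightly may disturb the resting shape that an inhibitor relies on. That is probably why centrosomal NLRP3 can ignore MCC950 despite an intact binding site and early dosing. Someone could take a flat curve to mean that the NACHT domain is bypassed, although other NLRP3 inhibitors still work.

But I am drawing no conclusion about domains. If release stays high, as I expect, the drug is useless for this practical whatever the reason. If release is shut off, it will serve. Nothing I could learn from mutants would reverse either answer.

I'll do the ordinary titration, 0.1–10 µM on the class's schedule, with vehicle and our usual nigericin-stimulated wild-type control.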